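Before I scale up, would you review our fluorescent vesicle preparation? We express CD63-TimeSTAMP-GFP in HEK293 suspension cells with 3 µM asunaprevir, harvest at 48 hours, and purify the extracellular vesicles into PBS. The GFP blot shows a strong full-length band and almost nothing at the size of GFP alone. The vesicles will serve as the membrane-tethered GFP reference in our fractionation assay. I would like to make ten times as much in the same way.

Go ahead, and keep the asunaprevir in the culture.

Producing vesicles in this drug causes trouble when the goal is soluble cargo, since the linker stays almost wholly intact even after washing and prolonged warming. People who need release should therefore produce without it. You need GFP attached to the membrane, so no release step has to succeed, and your blot shows the desired product. Leaving the drug out would introduce free GFP and spoil the reference.

Maintain 3 µM from transfection to the 48-hour harvest, keeping cell density and DNA per millilitre the same as in the pilot. Purify as before, count particles, and blot equal numbers from the old and new lots. Check that the full-length band still dominates and that signal per particle is comparable.

Next, run one aliquot through your fractionation procedure to verify that GFP follows the membranes. Freeze the remainder in single-use portions, and check a thawed portion for vesicle recovery and fusion integrity before putting the lot into routine use.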